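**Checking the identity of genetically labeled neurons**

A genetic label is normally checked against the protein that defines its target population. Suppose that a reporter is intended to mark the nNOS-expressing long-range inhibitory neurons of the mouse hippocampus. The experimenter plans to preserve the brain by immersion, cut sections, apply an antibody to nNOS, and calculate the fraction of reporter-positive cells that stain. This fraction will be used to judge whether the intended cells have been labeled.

Drop-fix the brain in 1% paraformaldehyde for less than 24 hours, and stain 50 µm sections with rabbit anti-nNOS (Cayman 160870, 1:1000). About three quarters of labeled somata are then positive. The customary two days in 4% lowers this to about a third, so that accurate targeting resembles leak. Examine the processes as well, because nNOS is visible in some neurons only in the dendrites. When heavily fixed material gives a low fraction, repeat the stain on lightly fixed brains before passing judgment on the label.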